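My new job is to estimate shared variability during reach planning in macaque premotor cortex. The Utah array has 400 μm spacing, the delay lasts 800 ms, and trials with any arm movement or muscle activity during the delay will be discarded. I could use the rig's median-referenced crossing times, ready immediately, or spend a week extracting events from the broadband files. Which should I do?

The obvious objection is that fidgeting of the arm would modulate many neurons together, but those trials will be excluded. What bothers me more is that the rig decides on each channel as though its noise were private. If noise is partly communal, false alarms arrive in groups, and grouped events are exactly what a measure of shared variability rewards.

The median takes away only what the whole array sees. A patch of electrodes can still ride the same background and cross together, even at this spacing. Looking at waveforms wouldn't warn me. My estimate would be too high, and I would credit the surplus to motor planning. I can't know its size beforehand, and with times alone I could do little more than flag it.

So I'll take the broadband files and whiten across channels before setting any threshold. I'll filter at 300 Hz, remove dead channels, subtract the median and run ZCA. Anything above 3σ in that output gets masked in the input while I estimate a background-only covariance. Then I'll rebuild the transform, apply it to the unmasked input, and begin at −6σ, rejecting deflections beyond 20σ. Before interpreting anything, I'll check that coincidences within ±0.5 ms lie near chance, about 3% at 30 spikes/s, and that most channels have kept their rates.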